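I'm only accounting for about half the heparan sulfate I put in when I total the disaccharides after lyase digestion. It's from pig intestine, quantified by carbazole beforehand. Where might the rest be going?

My first bet is that some of it was never heparan sulfate. Carbazole measures uronic acid, so it also counts dermatan and chondroitin sulfate, which are common in pig intestinal preparations and survive heparin lyases. The color yield also depends on your standard, and neutral sugars interfere. Check that both totals use the same basis, ideally moles of uronic acid against moles of disaccharide, as salt form and sulfation distort mass comparisons.

Next comes incomplete digestion. Use lyases I, II and III together, around 5 to 10 mIU each for 10 to 50 µg, in 50 to 100 mM ammonium acetate with 2 mM calcium acetate at pH 7. Desalt the sample first, digest overnight at 30 to 37 °C, then add fresh enzyme for a few hours. Watch the units, since one international unit is about 600 Sigma units.

The third possibility is loss or miscalibration afterward. Filters and cleanup columns can retain disaccharides, labeling efficiency varies, and standards may not contain their nominal amount. Carry a known disaccharide mix through the whole workup, and check the stocks at 232 nm.

The quickest way to separate these is to read the finished digest at 232 nm before cleanup, against an enzyme blank, using an extinction coefficient of about 5,500 per molar per centimeter. If that gives nearly the expected amount, your loss is downstream. If it gives half, split the digest and add fresh heparin lyases to one part and chondroitinase ABC, at pH 8, to the other. Whichever raises the absorbance identifies the missing material.

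If neither does, run the digest on a size-exclusion column to look for surviving oligosaccharides, and recheck the input by glucosamine analysis after acid hydrolysis. Don't expect 100% even when everything works. 3-O-sulfated sites leave resistant tetrasaccharides, and linkage regions and saturated chain ends escape standard panels, but together these are unlikely to explain half of ordinary heparan sulfate.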